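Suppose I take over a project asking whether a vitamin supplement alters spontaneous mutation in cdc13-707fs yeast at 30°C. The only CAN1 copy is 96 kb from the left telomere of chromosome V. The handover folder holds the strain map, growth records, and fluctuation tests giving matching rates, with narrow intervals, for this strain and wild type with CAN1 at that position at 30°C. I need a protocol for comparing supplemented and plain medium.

The main thing is to grow enough independent colonies, with and without supplement, side by side, using the strain as it stands. Reporter position causes trouble in this mutant when it falls within the roughly 70 kb that poor capping can leave single-stranded, and good growth wouldn't reveal that. Mine is at 96 kb, and the folder already shows agreement with wild type at the same site and temperature. That settles the baseline, so I can go straight to the supplement.

First I'll thaw the stock and grow it on YPD for five days at 23°C. Then I'll spread for single colonies on plain and supplemented YPD, poured from one batch, and give them three days at 30°C.

I'll pick at least twelve whole colonies from each medium and suspend each in its own tube of water. They must stay separate, because each colony is one independent history of mutation. Extra plates from one tube only improve that colony's count.

Suitable dilutions go on YPD for total viable cells and on arginine drop-out medium with 60 mg/L canavanine and 4 mg/L adenine for mutants. All plates are incubated at 23°C. I can count resistant colonies without a color marker, since losing the arm this far in would take the essential PCM1 gene with it and kill the cell.

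After correcting for dilution and volume, I'll have N, the cells in each colony, and f, the fraction that are resistant. I'll solve μ = f/ln(Nμ) by iteration for each one. Raw frequencies would be a poor substitute, as they depend on colony size and jump when a mutation happens early.

Finally, I'll calculate the median rate and its 95% confidence interval for each medium, and report supplemented over plain as the supplement's effect in this strain. The next job is to pour the plates and thaw the existing stock.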